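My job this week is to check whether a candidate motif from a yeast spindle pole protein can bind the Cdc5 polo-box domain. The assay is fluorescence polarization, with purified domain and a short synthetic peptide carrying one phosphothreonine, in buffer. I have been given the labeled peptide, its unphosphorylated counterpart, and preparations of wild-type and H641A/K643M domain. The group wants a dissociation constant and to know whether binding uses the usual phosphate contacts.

A polo-box holds its target through both a phosphate pincer and a peptide-binding cleft, and H641A/K643M changes only the pincer. That matters when measuring recruitment in cells, where this mutant keeps half or more of its ChIP signal at cohesin sites and a cleft mutation is needed to abolish docking. The intact cleft and multiple sites on the partner may be responsible, though that is untested.

What I have is one short peptide with one phosphate, meeting a purified domain. This is exactly the kind of binding that the pincer mutation cripples, and the phosphate contacts are what I've been asked about. H641A/K643M is the right control, so I'll use the proteins I was given.

1. I'll measure both protein concentrations and check that the preparations behave alike on gel filtration, so that aggregation doesn't pass for lost binding.

2. I'll hold the labeled peptide at a fixed concentration well below the expected dissociation constant and prepare a twofold dilution series of each domain, including wells with peptide alone.

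3. I'll run three titrations: wild type with phosphopeptide, wild type with unphosphorylated peptide, and mutant with phosphopeptide. Reading the plate twice will tell me whether it has reached equilibrium.

4. I'll convert the readings to anisotropy and fit r = r_free + (r_bound − r_free) × P/(Kd + P), where P is the domain concentration. For a curve that doesn't approach saturation, I'll report only a lower limit on Kd.

5. I'll repeat the measurements with fresh dilutions.

If removing the phosphate and mutating the pincer each weaken binding sharply, I'll report that the motif binds through the usual phosphate contacts and give the wild-type Kd. That answers the question about this peptide without any new construct.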